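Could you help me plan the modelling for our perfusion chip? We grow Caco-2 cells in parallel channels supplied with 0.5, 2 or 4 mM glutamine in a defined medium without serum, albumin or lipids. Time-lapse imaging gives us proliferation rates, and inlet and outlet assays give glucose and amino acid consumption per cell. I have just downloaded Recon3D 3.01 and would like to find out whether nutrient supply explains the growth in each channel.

Your consumption rates will make good constraints, but this release cannot grow on your perfusate alone. Its phospholipids are assembled from placeholder acyl groups, Rtotal, Rtotal2 and Rtotal3, and the fatty acyl-CoAs it synthesises never reach them. The download appears to work because a triglyceride sink acts as an unlisted nutrient supply, which would distort your channel comparison. Here is the order I would follow.

First, make the boundaries match the chip. Shut sinks and demands, block uptake of everything except oxygen and perfusate ingredients, and leave secretion at its defaults. Expect no growth at this stage, even with unlimited glutamine.

Second, make the essential change by adding these cytosolic reactions:

stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Rtotal-CoA ↔ Rtotal2-CoA

Rtotal-CoA ↔ Rtotal3-CoA

The even mixture is only a starting assumption. If you can profile the cells' fatty acids, use mole fractions summing to one to produce one Rtotal-CoA, which conserves CoA.

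Third, give each donor a temporary demand and see whether it carries flux. The pool needs all four at once. Look closely at which octadecadienoyl isomer you selected, as your cells cannot make linoleate. Test phosphatidylcholine, phosphatidylethanolamine and phosphatidylserine the same way, delete the test reactions and check that biomass forms.

Fourth, switch off all uptake and try to produce ATP or export carbon. Neither should be possible. If either is, trace the imbalance before continuing.

Finally, reopen the medium, convert your rates to mmol per gram dry weight per hour, and maximise growth for each channel. Hold the imaging rates back as an independent test.

Experimental support for this repair is limited, so that test matters, and even good agreement will not validate the lipid fluxes. Should you later perfuse fatty acids or serum, give those lipids explicit uptake bounds.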